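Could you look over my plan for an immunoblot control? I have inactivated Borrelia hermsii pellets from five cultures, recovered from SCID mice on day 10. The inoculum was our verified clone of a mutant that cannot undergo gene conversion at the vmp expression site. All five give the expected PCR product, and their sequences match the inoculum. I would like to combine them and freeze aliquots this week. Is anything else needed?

You can combine them as planned. Day-10 material is a concern when the strain can switch, because spontaneous gene conversion then replaces the expressed vmp in some cells even though the mouse makes no antibodies. With wild-type bacteria, I would expect mixtures and suggest collecting sooner. Your clone cannot carry out that conversion, so the process behind those mixtures is missing, and the matching sequences can be read as ordinary confirmation of identity.

Check the tube labels against your records, and save a little of each pellet along with the inoculum DNA. Resuspend the pellets in the same buffer, pool them and measure total protein. Run a short dilution series on an immunoblot to confirm the expected Vmp and find a loading that gives a clear, unsaturated band. Then freeze single-use aliquots labeled with the strain, harvest day and concentration.

There is no reason to use more mice for an earlier harvest, or to sequence dozens of amplicon clones for this control.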